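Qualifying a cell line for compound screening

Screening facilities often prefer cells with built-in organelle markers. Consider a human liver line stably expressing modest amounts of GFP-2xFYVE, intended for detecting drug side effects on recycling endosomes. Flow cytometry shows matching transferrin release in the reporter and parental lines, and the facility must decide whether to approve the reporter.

Approval requires imaging, because the reporter may already have removed the compartment of interest. By masking PI3P, 2xFYVE can scatter pericentriolar Rab11a much as a Vps34 inhibitor would. Neither matching release nor modest expression excludes this.

Give transferrin for 45 minutes, then measure central Rab11a and its transferrin content in confocal stacks. Require agreement with parental, GFP-only and non-binding double C215S cells. The effect is known from short-term expression in fibroblasts, so stable liver lines need this direct test. If the cluster is missing, screen parental cells and stain EEA1 after fixation.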